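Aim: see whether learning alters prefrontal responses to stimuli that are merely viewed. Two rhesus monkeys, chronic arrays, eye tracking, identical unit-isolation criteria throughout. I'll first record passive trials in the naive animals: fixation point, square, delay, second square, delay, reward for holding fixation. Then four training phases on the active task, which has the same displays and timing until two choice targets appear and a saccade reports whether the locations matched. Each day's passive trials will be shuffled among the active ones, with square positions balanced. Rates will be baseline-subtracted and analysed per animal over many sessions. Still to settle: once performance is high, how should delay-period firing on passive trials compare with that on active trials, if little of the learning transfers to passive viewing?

The comparison depends on what the monkey knows during the delay. Passive and active trials are shuffled together and have identical displays and timing until the choice targets appear. Throughout both delays, therefore, nothing tells the animal which kind of trial is under way. A trial becomes passive only afterwards, when the targets fail to arrive.

The risk is that the monkey performs the matching task on every trial. For the conditions to differ, it would have to anticipate trial type, which random ordering prevents. High accuracy on active trials shows that it nearly always remembers the first location and makes the comparison, so it must be doing the same on passive trials. Balanced positions, baseline subtraction and consistent unit isolation cannot separate two conditions in which the animal's state is the same.

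The naive recordings do not rescue the comparison. They reflect true passive viewing, whereas the later ones reflect active remembering, so a change between them would look like transfer even if none had occurred.

Delay-period firing should thus be essentially identical on passive and active trials, even if little of the learning transfers, and can diverge only once the targets appear or are omitted. To test transfer, passive trials should be run in a separate block, preferably before each day's active work, with a distinct cue such as fixation colour present from the naive stage onward. Stimuli or timing unsuited to matching would further discourage habitual performance. Under that design, little transfer would appear as passive delay firing staying near its naive level while active firing changes.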